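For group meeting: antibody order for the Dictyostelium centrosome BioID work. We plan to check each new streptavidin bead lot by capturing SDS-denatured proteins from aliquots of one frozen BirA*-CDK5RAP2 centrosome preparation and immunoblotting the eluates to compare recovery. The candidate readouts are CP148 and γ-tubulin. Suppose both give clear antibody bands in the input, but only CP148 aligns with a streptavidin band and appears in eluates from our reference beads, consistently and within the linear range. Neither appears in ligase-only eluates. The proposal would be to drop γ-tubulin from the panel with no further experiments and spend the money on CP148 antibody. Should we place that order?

The readout only has to report how well each bead lot captures biotinylated protein from identical aliquots. After SDS denaturation, complexes should be dissociated, so a protein is recovered mainly because it carries biotin itself. That makes the missing γ-tubulin unsurprising, since it can be abundant at the centrosome without presenting accessible lysines near the ligase. Its clear input band argues against antibody failure, and whatever the explanation, a protein the reference beads do not recover cannot rank other lots.

Could the CP148 signal mislead me? Alignment with a streptavidin band is weak evidence alone, because an endogenous biotinylated protein or another labeled protein could migrate there. But the CP148 antibody also detects it in the eluates, and not in the ligase-only ones, which makes simple sticking to beads or cross-reaction with an endogenous carboxylase unlikely. Free ligase may differ from the fusion in expression and location, so it is an imperfect control for claiming specific proximity. No such claim is needed to test beads.

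That leaves differences between runs other than the lot. One frozen, aliquoted preparation removes variation in labeling, and consistent recovery within the linear range means poorer capture should show up as a weaker band. A single protein will not reveal every property of a lot, but an undetectable second protein would add nothing to the recovery comparison.

I am confident the proposal is sound on these facts. Drop γ-tubulin without further experiments and order the CP148 antibody.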